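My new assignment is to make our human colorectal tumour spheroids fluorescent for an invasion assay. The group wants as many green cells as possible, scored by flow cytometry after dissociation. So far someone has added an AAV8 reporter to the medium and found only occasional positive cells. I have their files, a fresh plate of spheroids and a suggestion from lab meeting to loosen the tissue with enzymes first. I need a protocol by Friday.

Sparse labelling could simply mean that AAV8 suits these cells badly, in which case enzymes would disturb the spheroids for little gain. AAV6 is a strong candidate in cultured kidney tissue and can work well in tumour spheroids, but rankings change between tissues, so I need my own screen. I'll apply matched AAV6, AAV2 and AAV8 reporters at 100,000 genomes per cell, using dissociated spares for the count. After 72 hours I'll compare live-cell percentages against untreated spheroids and inspect sectioned cores. Only then will I consider a penetration problem.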